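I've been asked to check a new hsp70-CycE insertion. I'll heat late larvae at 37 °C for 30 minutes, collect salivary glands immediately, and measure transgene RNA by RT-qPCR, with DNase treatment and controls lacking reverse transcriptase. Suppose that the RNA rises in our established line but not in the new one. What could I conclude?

Polytene DNA could masquerade as RNA, but the DNase and controls cover that.

I'd be trusting a negative result from a harsh setting, and a harsh setting can suppress what it's meant to produce. With this transgene, 37 °C gives later, less uniform S phase entry than 35 °C, probably because ordinary genes fall silent and recover unevenly.

For that to mislead me, my readout would have to depend on those ordinary genes. Mine comes directly from the hsp70 promoter, and 37 °C is the textbook condition for driving it strongly while the others are off.

I could therefore conclude that the new insertion isn't detectably heat-inducible in these glands. I'll keep the 30 minutes at 37 °C, and compare each line with its unheated siblings.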